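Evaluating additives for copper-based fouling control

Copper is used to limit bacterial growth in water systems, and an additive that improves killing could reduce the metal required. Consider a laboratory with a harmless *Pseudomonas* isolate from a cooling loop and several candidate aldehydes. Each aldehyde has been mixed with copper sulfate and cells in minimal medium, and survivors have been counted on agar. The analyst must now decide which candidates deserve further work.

A shortlist drawn straight from these counts could reject a useful additive, because the time of addition can determine whether an aldehyde helps or hinders copper. *Mycobacterium tuberculosis* illustrates the difficulty. Para-hydroxybenzaldehyde appears to protect it when supplied with copper, but sensitizes it when supplied 24 hours earlier. Pretreating with everything is no remedy, since methylglyoxal protects when supplied first and sensitizes when supplied with the metal. Even an apparently shared target, the copper-binding protein MymT, does not predict the right order.

Each candidate therefore needs two schedules within the same experiment.

1. Establish an aldehyde dose that does not change colony counts by itself.
2. Divide one washed, evenly dispersed suspension in minimal medium into two arms. Add aldehyde to the first, and hold the second without it.
3. After 24 hours, add copper to both arms, giving the second its freshly diluted aldehyde at the same time. Always use several copper concentrations spanning partial killing, as that range varies between experiments.
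4. Provide each arm with untreated, copper-only and aldehyde-only controls held in the medium for the same period.
5. After an exposure suited to the organism, plate undiluted samples and serial dilutions to about 10⁻⁶, which accommodates both increased and decreased survival.
6. Calculate the interaction separately for each arm and copper concentration:

I = log10(combination / aldehyde only) − log10(copper only / untreated).

The expression compares copper survival with and without aldehyde. A value of −1 denotes tenfold lower survival, while positive values denote protection. Interpretation requires countable copper-only plates, unaffected aldehyde-only counts and a consistent sign in independent experiments. Counts below the detection limit are reported as bounds, and the schedule accompanies every result.

The mycobacterial pattern is known for only two aldehydes in one strain background in culture, and its protective effects have not been quantified. It justifies testing both orders in a water isolate but cannot say which will work.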